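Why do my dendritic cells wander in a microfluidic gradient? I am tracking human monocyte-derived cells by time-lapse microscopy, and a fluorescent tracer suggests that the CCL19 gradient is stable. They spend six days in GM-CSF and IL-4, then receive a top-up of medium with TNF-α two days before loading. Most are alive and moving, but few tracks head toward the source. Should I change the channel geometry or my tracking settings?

Tracks like these can arise when motile cells carry too little CCR7 to read the gradient. Your top-up leaves IL-4 in the culture, where it counteracts CCR7 induction by TNF-α. Redesigning the chip will not restore the receptor.

Get rid of IL-4 before TNF-α goes in. Suppression begins within hours, so rinsing just before loading is too late, and dilution is unreliable because 1 ng/mL still acts over two days. Harvest the whole immature population, including suspended cells, and discard the supernatant after spinning. Do two or three high-volume washes with RPMI lacking cytokines. Then allow 48 hours in new RPMI supplemented only with 10% serum, GM-CSF at 1000 U/mL and TNF-α at 20 ng/mL. Do not swap in IL-13, which also lowers CCR7.

Support for this is limited, and the gain on your chip needs checking. Divide one donor's cells between maturation with and without IL-4, stain CCR7, and film both with and without chemokine. Each needs its own baseline, since IL-4 can increase background movement.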